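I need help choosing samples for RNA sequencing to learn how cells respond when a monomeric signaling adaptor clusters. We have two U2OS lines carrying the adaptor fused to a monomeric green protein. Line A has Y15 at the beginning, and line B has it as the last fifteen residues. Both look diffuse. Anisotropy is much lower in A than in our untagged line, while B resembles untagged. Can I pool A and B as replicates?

Keep them separate, since pooling would probably mix clustered and unclustered samples. A's low anisotropy suggests assemblies below optical resolution. Its smooth appearance is unsurprising, as puncta seem to need an oligomerizing cargo. B probably assembles poorly, which can happen when Y15 has nothing after it.

Sequence A against the untagged line after confirming assembly by lysate pelleting. For a second clustered line, add HA after B's tag. That remedy is unproven for your adaptor, so compare its anisotropy with A and B at matched expression before preparing libraries.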